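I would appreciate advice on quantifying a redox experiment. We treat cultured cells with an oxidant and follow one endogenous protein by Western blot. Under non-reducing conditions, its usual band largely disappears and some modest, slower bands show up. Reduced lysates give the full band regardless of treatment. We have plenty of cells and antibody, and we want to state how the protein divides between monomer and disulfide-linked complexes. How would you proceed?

Run a diagonal gel, so that the protein is sorted by size before you reduce it. Most of the vanished band could be oxidized monomer that your antibody cannot see. Reduced lysates pool this with released complexes, and ratios within a non-reducing lane omit it.

1. Give cells 100 mM N-ethylmaleimide for five minutes before lysis.
2. Mix ladder into treated and control lysates and run duplicate non-reducing lanes slowly. Blot one set.
3. Cut out the others and reduce at 65 °C for 15 minutes. Begin at 500 mM DTT and titrate until recovery levels off, since incomplete reduction leaves monomer hidden.
4. Place each strip across a fresh gel, overlay reducing buffer, run, and blot.
5. Divide the monomer-height signal lying off the diagonal by all signal at that height, using unsaturated exposures. This approximates the complexed fraction, although very large species may be undercounted.

Confirm that peroxiredoxin 1 dimers drop below the diagonal, and compare reduced samples with and without N-ethylmaleimide for lost antibody binding. Evidence for masking is qualitative and comes from one protein, so check whether your own diagonal monomer spot recovers.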